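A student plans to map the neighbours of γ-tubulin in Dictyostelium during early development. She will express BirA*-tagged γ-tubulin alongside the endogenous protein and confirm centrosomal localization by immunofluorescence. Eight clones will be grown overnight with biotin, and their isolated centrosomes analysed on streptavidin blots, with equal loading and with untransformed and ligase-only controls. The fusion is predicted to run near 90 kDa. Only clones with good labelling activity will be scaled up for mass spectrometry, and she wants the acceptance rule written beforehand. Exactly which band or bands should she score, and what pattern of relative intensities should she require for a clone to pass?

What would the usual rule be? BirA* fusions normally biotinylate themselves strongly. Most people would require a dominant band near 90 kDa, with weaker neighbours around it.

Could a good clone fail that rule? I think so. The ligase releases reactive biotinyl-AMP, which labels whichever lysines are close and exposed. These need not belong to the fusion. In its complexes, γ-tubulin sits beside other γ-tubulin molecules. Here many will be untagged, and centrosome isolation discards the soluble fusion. But can γ-tubulin itself take up much biotin? If not, tagged and untagged copies will both be faint, however close they sit. Nothing in her design tells me that. Limited experimental evidence indicates that Dictyostelium γ-tubulin labels poorly. Its BirA* fusion marks the scaffolds CDK5RAP2 and CP148 strongly, itself weakly, and endogenous γ-tubulin undetectably. A shortage of exposed lysines is a plausible but untested cause.

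What small check would confirm this in her hands? She can cut one broad blot into strips, probe them with streptavidin or antibodies to γ-tubulin and the scaffolds, and realign them.

What would each outcome mean? Clear γ-tubulin antibody bands with little streptavidin signal, beside bright scaffolds, mean that the ligase works and the bait is present but poorly labelled. A bright fusion alone shows activity without demonstrating transfer. Bands only near 77 and 80 kDa, shared with the controls, are natural carboxylases. In that case she should troubleshoot expression, ligase activity and biotin supply.

I would pass a correctly localized clone when its CDK5RAP2 and CP148 bands stand clearly above both controls at equal loading. She should expect them to outshine the fusion, without demanding a fixed ratio. Neither a faint 90 kDa band nor a missing 50 kDa band should fail a clone.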